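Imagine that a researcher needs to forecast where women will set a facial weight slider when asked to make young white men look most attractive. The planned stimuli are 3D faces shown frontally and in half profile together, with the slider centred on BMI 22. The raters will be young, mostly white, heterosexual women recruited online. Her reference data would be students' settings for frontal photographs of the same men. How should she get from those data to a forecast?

Most people would reuse the photograph mean, perhaps allowing for online recruitment. To see what that misses, write a setting as

setting = baseline + rater term + face term + format term + noise.

Exchanging students for online raters changes the average rater term by only a tenth or two of a BMI unit. The format term is about 1.4 units higher for two-view 3D, enough to cancel the slimming seen in photographs. Correcting for recruitment leaves the large term untouched.

Now let one woman adjust one face in both formats. On subtraction, the baseline, rater and face terms drop out:

3D setting − photograph setting = format offset + noise.

Averaging over women and faces shrinks the noise, and randomizing block order guards against order effects. Repeating with a shifted slider shows whether the offset is stable or the means merely follow the midpoint.

She should therefore start with the photograph mean plus 1.4 as a trial forecast for a slider of ±4 units, and replace it with her paired pilot's result before launching.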